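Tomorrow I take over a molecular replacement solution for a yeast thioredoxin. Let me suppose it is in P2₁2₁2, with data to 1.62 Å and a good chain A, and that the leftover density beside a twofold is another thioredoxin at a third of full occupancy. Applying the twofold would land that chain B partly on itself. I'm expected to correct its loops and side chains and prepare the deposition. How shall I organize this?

Two B images at one-third strength will be superimposed, and sorting them residue by residue invites errors. I have high resolution and a good A, so a temporary tripled cell is my default.

First come checks for twinning, incorrect symmetry and missed superlattice spots. Next I'll find an axis that triples without clashes and confirm that the operators survive. If it's a, I'll use A, A shifted by a, A shifted by 2a, and a single B, all fully occupied. The data become (3h, k, l). Every possible reflection gets a free-R flag, with the old flags untouched, so REFMAC5 fills in the absent two-thirds from the model.

That filling separates the B images but contributes no evidence, so I'll be strict about rotamers and geometry. Each round I'll edit B and one A, recopy A, and refine with noncrystallographic restraints. Difference peaks keep the old repeat, and I'll allocate them by contacts and chemistry.

Afterwards I'll collapse, delete duplicates, set B and its solvent to 0.33, and refine once against the original data. I'll deposit that version if its R-free and difference map are satisfactory.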